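Microbiologists reasonably suppose that a buffer is innocent if bacteria grow well in it. However, in mildly acidic broth, concentrated phosphate that passes this test can greatly deepen growth inhibition by organic acids, perhaps by making the medium saltier.

Neuroscientists place similar trust in HEPES buffer. Yet with gluconate substituted for chloride, ample HEPES prevents glutamate-storing vesicles from acidifying fully, probably because proton pumping has become limited. Less buffer lets them finish. Both backgrounds turn out to be participants.

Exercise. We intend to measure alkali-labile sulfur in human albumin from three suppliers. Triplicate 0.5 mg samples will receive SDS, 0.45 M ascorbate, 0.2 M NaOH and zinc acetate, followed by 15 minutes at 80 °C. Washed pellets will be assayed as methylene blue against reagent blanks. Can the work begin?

Solution. Again an accessory chemical is fixed at a level high enough to magnify its side effects. Here it is ascorbate, and a blank, like the buffer-only culture, cannot expose an interaction with something it lacks. In hot NaOH, ascorbate is known to lower albumin's yield steeply, though the reason is not known. All three products would be underestimated.

Revise the plan first. Leave ascorbate out, because alkali needs no reductant to release sulfide. For better reproducibility, replace NaOH with about 0.2 M trisodium phosphate. Include 0.12 M SDS and about 40 mM zinc from the start, and extend the heating to 45 minutes at 95 °C.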